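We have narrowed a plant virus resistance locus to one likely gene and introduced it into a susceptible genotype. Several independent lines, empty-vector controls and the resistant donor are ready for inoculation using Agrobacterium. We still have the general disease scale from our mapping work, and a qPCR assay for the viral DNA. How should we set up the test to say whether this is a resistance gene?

Set the general scale aside and record every prominent symptom on its own. Your gene may deliver only some of the donor's protection. Virus can drop tenfold or more while one symptom hardly shifts, and a blended score would make that look like failure.

1. Expect partial protection if your resistant homozygotes were sicker than the donor during mapping.
2. Using coded plants and same-line mocks, rate each symptom from 1 for none to 5 for severe everywhere. Try ten plants per line at 10, 14 and 28 days.
3. Make the empty-vector plants your benchmark. Run a Mann–Whitney test per symptom, with multiplicity correction.
4. Divide their young-leaf viral load by each line's load. Let this show which symptom is informative, because the precedent is only one system, and declare it before repeating.
5. Claim resistance if independent lines consistently lower load and at least one symptom. Describe what remains as incomplete protection. Relief without lower load points to tolerance.

Confirm positives without Agrobacterium, and check isoform and protein for negatives.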